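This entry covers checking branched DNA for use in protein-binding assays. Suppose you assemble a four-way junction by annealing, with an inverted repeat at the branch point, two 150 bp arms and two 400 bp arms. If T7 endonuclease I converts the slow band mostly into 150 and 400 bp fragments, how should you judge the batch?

Most people would look for 300, 550 and 800 bp and fail the batch. Yet real junctions made at inverted repeats by hyperactive telomere resolvase mutants can give mainly single arms, even with asymmetric centres. Annealed junctions might do likewise, so check first.

1. List both single-arm and two-arm sizes, so that neither is overlooked.
2. Gel-purify the slow species, because leftover linear DNA can hide the 550 bp product.
3. Digest with 3 units at 30 °C for 2 to 10 minutes as a starting point. Use native agarose to keep the strands paired.
4. Include junction without nuclease and matching linear DNA with nuclease. Arms in either lane have another source, which you must find first.
5. If arm arrangement matters, try 3, 0.3 and 0.03 units, sampling at 0.5, 2 and 10 minutes, because single arms cannot reveal it. If pairs appear first, a milder digest is worth trying.
6. Pass the batch as branched if the slow band disappears only with nuclease and the linear control stays intact.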